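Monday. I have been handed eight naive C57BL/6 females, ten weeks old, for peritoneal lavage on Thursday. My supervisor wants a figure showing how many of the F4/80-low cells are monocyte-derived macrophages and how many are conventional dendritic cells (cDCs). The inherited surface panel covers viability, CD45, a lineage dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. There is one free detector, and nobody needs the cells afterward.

The free detector has to go to intracellular RELMα, because I need it to split the CD115+ CD11c+ cells. That subset is a blend of CCR2-dependent macrophages and cells that look like Flt3L-dependent cDCs. If I let CD115 decide, every cDC in it gets added to one bar and lost from the other. CD64 would waste the channel, and CD206 would do only part of the job.

On Thursday I will keep everything on ice to protect CD115 and check that the dump covers CD3, CD19, Ly6G and Siglec-F. Surface staining comes first, followed by fixation, permeabilization and RELMα. Killing the cells costs me nothing here. My fluorescence-minus-one tube must go through the same steps, since it sets the cutoff.

At the computer, I start with live CD45+ dump-negative singlets. I take out the F4/80-high macrophages, a few of which express RELMα, and the Ly6C+ MHCII− monocytes. Then I put the F4/80-low MHCII+ cells on a CD115 by CD11c plot.

Cells with only CD115 are macrophages whatever their RELMα. Cells with only CD11c are cDCs, CD11b− ones included. For the D cells with both, I measure the RELMα+ fraction p, mouse by mouse. The macrophage bar gains pD and the cDC bar gains (1 − p)D, which is also my estimate of the error I would otherwise have made.

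Before trusting it, I want to see signal in the CD115-only cells and essentially none in monocytes or CD115− cDCs. I will look for Ly6C among RELMα− double positives, as those are probably monocytes still maturing. Double negatives get their own row. If RELMα smears, I will show limits with D given wholly to either side.

My legend should say that the cDC identity is inferred from limited population-level evidence. Flt3L-deficient mice would let me test it.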